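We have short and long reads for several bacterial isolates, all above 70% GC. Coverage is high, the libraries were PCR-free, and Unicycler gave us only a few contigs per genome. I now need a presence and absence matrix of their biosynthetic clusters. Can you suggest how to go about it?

Start by reassembling every isolate from long reads only. Unicycler depends on an Illumina graph, whose gaps can persist despite your coverage and library preparation. At your GC, that can cost entire clusters, potentially over a tenth of a genome.

Polish with short reads unless you have roughly 40× or more of R10.4 data. Align each pair of assemblies as DNA, and enter "absent" only where raw long reads confirm the long-read assembly's negative.

Groups have had differing outcomes, and hybrids spanning 30–68% GC can be practically complete, so let your own alignments decide.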